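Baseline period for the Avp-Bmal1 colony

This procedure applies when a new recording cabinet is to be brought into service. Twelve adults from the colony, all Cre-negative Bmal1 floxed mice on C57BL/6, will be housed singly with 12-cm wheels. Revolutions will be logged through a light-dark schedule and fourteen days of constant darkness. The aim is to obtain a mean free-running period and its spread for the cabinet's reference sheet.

Use standard wheel recording. Longer protocols matter when asking whether a weak rhythm persists. In one line lacking Bmal1 in AVP neurons, wheel rhythms usually become undetectable after about 10 to 20 dark days, while faint home-cage rhythms seem to remain. The cause of that difference is undecided, and results are mixed across labs, so anyone studying persistence in our knockouts should check them for four weeks or more, with and without wheels.

The mice in this procedure carry no Cre. Their Bmal1 is functional and their clocks are intact, so wheels are suitable for measuring period.

1. **Confirm identities and test each wheel counter.** Mislabeled channels and missed revolutions are hard to correct afterward.
2. **Provide two weeks of 12 hours light and 12 hours dark.** This lets the mice learn the wheels and start from a stable phase.
3. **Record fourteen days in constant darkness.** A strong rhythm supplies enough onsets in that time for a good estimate.
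4. **Exclude light leaks and vary the time of welfare checks.** Light and regular disturbance can act as timing cues.
5. **Plot each actogram and mark activity onsets.** Omit the first two or three dark cycles for all animals, because onsets may still be settling.
6. **Fit onset clock time against cycle number.** Period equals 24 hours plus the slope in hours per cycle, so progressively earlier onsets mean a period below 24 hours.
7. **Run a periodogram over the same days.** Disagreement with the fitted period can expose wrongly marked onsets.
8. **Calculate the mean and standard deviation across mice.** Each animal contributes one independent estimate.

End the recording on day 14 and enter those values on the reference sheet, together with the assay and days analyzed.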